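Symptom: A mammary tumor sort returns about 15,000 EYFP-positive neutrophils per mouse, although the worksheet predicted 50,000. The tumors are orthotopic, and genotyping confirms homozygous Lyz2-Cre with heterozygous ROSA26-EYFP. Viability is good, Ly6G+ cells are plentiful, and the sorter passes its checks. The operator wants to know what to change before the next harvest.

Check whether the worksheet borrowed healthy spleen labeling rates. Despite homozygosity, tumors may show EYFP in just a fifth of neutrophils and half of monocytes, macrophages and CD11b+ dendritic cells. This is not seen everywhere, so confirm it.

1. Define populations by surface markers, then measure EYFP against a Cre-negative tumor-bearing mouse.
2. Examine matched blood and lung. Near-total alveolar macrophage labeling shows that the driver and reporter function.
3. Recalculate yield as live cells × measured fraction × recovery, and pool accordingly.

If you want all tumor neutrophils, drop the EYFP gate.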